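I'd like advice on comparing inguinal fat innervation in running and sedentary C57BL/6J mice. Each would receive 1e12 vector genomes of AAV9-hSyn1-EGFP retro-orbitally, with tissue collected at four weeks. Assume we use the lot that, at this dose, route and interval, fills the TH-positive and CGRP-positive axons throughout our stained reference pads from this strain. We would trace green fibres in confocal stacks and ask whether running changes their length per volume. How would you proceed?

Go ahead with your hSyn1 vector. The concern with this promoter arises when someone gives it systemically in AAV9 and assumes that green fibres represent the whole nerve supply of inguinal fat. It can miss axons containing tyrosine hydroxylase (TH) or CGRP, giving a sparse and biased map. Because results vary between labs, each group should check its own preparation by co-staining.

Your reference pads are that check. They cover both classes, with the lot, dose, route, strain and interval you intend to use. Another pilot would spend animals on a settled question, and changing to EF1α would bring more non-neuronal background with no coverage gap to fix.

Assign mice to running or sedentary housing at random, inject both groups from that lot, and collect at four weeks. Sample matching regions of each pad with the same imaging settings, and trace with the group labels hidden. Divide traced length by imaged volume, average the fields within each mouse, and compare the groups using those per-mouse values.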